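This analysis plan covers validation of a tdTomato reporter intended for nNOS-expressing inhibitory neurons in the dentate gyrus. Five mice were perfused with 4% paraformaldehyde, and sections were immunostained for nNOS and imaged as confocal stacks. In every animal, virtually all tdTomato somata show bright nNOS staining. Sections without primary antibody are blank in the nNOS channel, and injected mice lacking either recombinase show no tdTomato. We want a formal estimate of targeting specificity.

Antibody detection of nNOS depends on fixation, and 4% paraformaldehyde can make expressing neurons appear negative. That matters when a sizable share of reporter cells fail to stain, since hidden antigen then resembles off-target expression. Such a result would call for fresh tissue fixed briefly in 1%. Here, virtually every labeled soma already stains, so there is no shortfall for masking to explain. We will analyze the existing sections as usual.

We will mark somata in the tdTomato channel first, so that nNOS brightness cannot influence which cells are included. We will then score nNOS in thin optical planes, requiring the signal to lie inside the marked cell. The same positivity criterion will apply to all stacks.

For each mouse, specificity will be calculated as 100 × double-positive somata / all tdTomato somata. We will present the five values with their mean and spread, together with the fixation conditions and controls. High overlap will be read as support for accurate targeting of this population, and no additional fixation cohort is needed.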